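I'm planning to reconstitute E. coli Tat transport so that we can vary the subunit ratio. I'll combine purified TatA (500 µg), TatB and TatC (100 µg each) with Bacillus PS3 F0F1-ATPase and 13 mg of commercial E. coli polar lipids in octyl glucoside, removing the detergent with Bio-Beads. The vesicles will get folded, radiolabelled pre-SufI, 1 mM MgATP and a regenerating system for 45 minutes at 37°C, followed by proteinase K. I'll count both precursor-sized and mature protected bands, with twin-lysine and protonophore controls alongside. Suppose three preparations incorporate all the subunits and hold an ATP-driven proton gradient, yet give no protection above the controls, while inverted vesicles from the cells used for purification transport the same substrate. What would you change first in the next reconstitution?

The inverted vesicles show that your pre-SufI is competent and that the Tat proteins worked before extraction. The ATP-driven gradient argues against leaky vesicles or a failed energy supply, and missing signal peptidase cannot explain the result because you count protected precursor too. Three matching failures suggest that something is systematically lost between the native membrane and yours.

The subunit ratio is tempting, but your masses give roughly fifteen TatA and one or two TatB per TatC, which is a plausible working mixture. An imperfect ratio should reduce transport without abolishing it. Mixed orientation should likewise leave some usable complexes. Damage from octyl glucoside is harder to dismiss, since incorporation doesn't prove that TatB and TatC have assembled into a receptor.

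The other big change is the membrane itself. Commercial polar extract supplies the main phospholipids, so a shortage of anionic lipid is unlikely. But it is made by solvent extraction and fractionation, which can leave behind minor components with very hydrophilic head groups. One is MPIase, an inner membrane glycolipid with a long sugar chain on a pyrophosphate anchor, which helps hydrophobic protein segments enter the bilayer. Your inverted vesicles would contain it, whereas I expect your lipids and purified proteins to supply little. Tat must settle a signal peptide into the membrane and rearrange its small subunits around the cargo, and either step could depend on such help. Its absence would leave a sealed, energised vesicle containing every subunit yet unable to transport, and no ratio series would fix that.

Your results wouldn't prove this, and I am only moderately confident in it over detergent damage. Still, it is an omission built into the recipe, and you can test it without altering the protein preparations.

I would first add purified MPIase to the lipid and detergent mixture, at around five percent of lipid mass as a starting guess, keeping the subunit ratio fixed. Make an unsupplemented batch alongside, and confirm that both hold comparable gradients so that any rescue can be credited to the glycolipid.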